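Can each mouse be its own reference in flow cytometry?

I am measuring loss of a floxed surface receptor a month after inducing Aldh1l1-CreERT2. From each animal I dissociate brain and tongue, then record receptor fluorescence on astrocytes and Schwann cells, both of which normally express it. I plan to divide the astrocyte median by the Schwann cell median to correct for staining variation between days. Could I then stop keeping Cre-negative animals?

Keep them, because your denominator is likely to fall too. Tongue Schwann cells can express Aldh1l1, and this driver can reduce a floxed protein in tongue nerves. Your ratio would then understate astrocyte deletion. If both populations lost the same proportion, it would show no knockout at all.

Here is how I would set it up.

First, include tamoxifen-treated Cre-negative littermates in every run, and compare each cell type with its own counterpart in those mice.

Second, map the driver in your tissue. Stain a few tongue sections for Aldh1l1 with S100. Ideally, add a Cre reporter and score it among SOX10-positive cells, as the native protein and the transgene need not agree. This matters because the support so far is immunostaining of a single target, with colocalization in tumor-bearing tissue. Nobody can give you a dependable percentage from that.

Third, gate Schwann cells on markers independent of the receptor, so that cells which have lost it stay in the analysis. Subtract background and report one value per animal. Inspect the histograms too, since a median can hide a deleted minority.

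Fourth, plan for incomplete loss. Mean signal relative to control should be about 1 − f × r × (1 − 2^(−t/h)). The Schwann cell share of signal, f, approaches one in a clean gate. The other terms are the fraction with both alleles deleted (r), the time since deletion (t) and the receptor's half-life (h).

Fifth, should tongue fluorescence hold steady, verify that induction worked in brain and run a recombination PCR on sorted Schwann cells. A long-lived receptor can outlast its gene.

When you move on to function, remember that Schwann cells, ganglionic glia and liver are candidates alongside astrocytes. Separating them takes another driver or a local intervention.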